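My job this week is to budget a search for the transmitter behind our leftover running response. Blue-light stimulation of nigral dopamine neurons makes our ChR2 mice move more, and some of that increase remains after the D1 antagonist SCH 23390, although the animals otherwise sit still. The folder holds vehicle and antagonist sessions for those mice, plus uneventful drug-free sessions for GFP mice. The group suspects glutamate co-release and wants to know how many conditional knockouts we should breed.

Ordinarily I would take the leftover increase as my effect size and calculate power from it, but that assumes the opsin produces it. The antagonist might make mice responsive to light delivery itself, which our undrugged GFP sessions cannot reveal. We could breed a colony to explain an artefact. The evidence for such responses is narrow and concerns raclopride, so I need to measure what our drug does.

My first budget item is therefore ChR2 and GFP mice tested under both vehicle and antagonist, with counterbalanced injections, washout, and matched light and prior exposure. Each session gives a change in distance per minute, light-on minus baseline. I will compare the GFP changes between treatments first, then calculate the true remainder as the mean drugged ChR2 change minus the mean drugged GFP change.

If its confidence interval sits above zero, that remainder and its variability can guide the breeding numbers. If both groups rise and the interval is broad and includes zero, we have not yet established anything for glutamate to explain. I will recommend holding the breeding order until we know.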